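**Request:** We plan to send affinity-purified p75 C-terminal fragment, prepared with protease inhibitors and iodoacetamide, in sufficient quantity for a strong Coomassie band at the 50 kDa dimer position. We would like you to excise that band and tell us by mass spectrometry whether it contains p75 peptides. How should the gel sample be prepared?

**Reply:** Sensitivity is the common worry, but a strong Coomassie band is ample for identification.

Keeping a disulfide intact usually means omitting reductant, which can leave some protein dispersed outside its bands. This fragment can smear and lose monomer that way, probably through aggregation. That distorts dimer-to-monomer ratios, so those are better measured with 1% β-mercaptoethanol, which clears the smear and keeps the dimer.

You, however, are asking only whether one abundant band contains p75. Monomer lost elsewhere in the lane cannot change the identity of those peptides. Use ordinary nonreducing SDS buffer, and we will cut out the band and digest it as usual.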